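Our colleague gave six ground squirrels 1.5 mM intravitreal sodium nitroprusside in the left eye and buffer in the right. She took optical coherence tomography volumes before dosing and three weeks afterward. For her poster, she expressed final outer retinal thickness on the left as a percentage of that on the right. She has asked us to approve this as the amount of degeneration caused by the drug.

Every control eye here belongs to a dosed animal. At this concentration, nitroprusside can injure the opposite retina too, so her percentage may understate or conceal degeneration. Evidence on how often is limited, but her predose scans allow a check. She should calculate 1 − final/predose thickness for every eye and add matched squirrels given buffer bilaterally. Subtracting those animals' mean loss from the left and right eye means separately estimates the injury on each side. Until then, the poster should show both eyes' changes from baseline and acknowledge the missing controls.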